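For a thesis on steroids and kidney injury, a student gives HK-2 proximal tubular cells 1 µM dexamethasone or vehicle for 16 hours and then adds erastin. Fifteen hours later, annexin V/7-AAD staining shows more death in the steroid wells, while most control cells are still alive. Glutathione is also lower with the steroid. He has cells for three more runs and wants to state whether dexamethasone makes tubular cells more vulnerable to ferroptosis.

**1. Can he assume the controls will simply catch up?**

No, because they may overtake the treated cells within roughly eight hours. Glutathione loss favors early death, but dexamethasone also induces ferritin through its receptor and lowers labile iron, which may win out later. Evidence for this reversal comes from one cell line, so he must check his own cultures.

**2. Which analysis settles the direction?**

Keeping pretreatment fixed, he should sample until most controls are dead, perhaps at 12, 16, 20, 24, and 30 hours. For every run and time, he calculates R = double-negative fraction with steroid and erastin / double-negative fraction with vehicle and erastin. Reversal requires a treatment-by-time interaction, with R convincingly below 1 early and above 1 later. Area under the curve could cancel these effects.

**3. What should accompany the glutathione assay?**

He should measure ferritin heavy chain and labile iron in both phases, including steroid-only wells. Ferritin can rise while cells are still sensitized, so showing that it causes protection takes a further test, such as ferritin knockdown or iron repletion.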